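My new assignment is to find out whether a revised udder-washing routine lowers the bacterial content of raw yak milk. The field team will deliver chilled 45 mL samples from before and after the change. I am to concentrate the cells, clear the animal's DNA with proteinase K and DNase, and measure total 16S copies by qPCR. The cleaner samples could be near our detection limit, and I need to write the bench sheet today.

My first line must be to mix each sample with 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE, ahead of any centrifugation. If I concentrate first, casein clots with the cells, and I cannot count on a quick dose of EDTA to rescue them, however sufficient it looks. In cow's milk that sacrifices roughly 70 percent of the signal. I am extrapolating to yaks from sparse evidence, so I will test early against late addition on replicates of one milk, then fix one order for both sampling rounds.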